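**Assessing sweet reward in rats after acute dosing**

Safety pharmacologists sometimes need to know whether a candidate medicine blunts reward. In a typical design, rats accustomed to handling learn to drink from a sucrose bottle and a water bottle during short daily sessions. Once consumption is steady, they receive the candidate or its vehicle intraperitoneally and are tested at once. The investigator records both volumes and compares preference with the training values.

That comparison assumes the injection itself leaves drinking unchanged. In well-handled male mice, an unfamiliar saline injection can increase water consumption while sucrose consumption holds steady. Preference, 100 × sucrose / (sucrose + water), then falls without demonstrating any loss of reward. The evidence in mice is narrow and may not extend to rats, so measure the vehicle response first.

Obtain three or four uninjected sessions, correcting both bottles for empty-cage drip, and then inject vehicle immediately before testing. If water intake rises, repeat this on consecutive days through to dosing, allowing roughly two weeks. In mice, the response can survive alternate-day injections but tends to subside with daily ones.

Water intake after injection is the measure of readiness. One provisional criterion is three successive sessions with water and preference within their uninjected ranges. Normal rest days and constant total intake are insufficient.

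The last vehicle sessions supply the baseline, and a concurrent vehicle group remains necessary. Interpret the separate volumes first, and habituate further if water increases in every group.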